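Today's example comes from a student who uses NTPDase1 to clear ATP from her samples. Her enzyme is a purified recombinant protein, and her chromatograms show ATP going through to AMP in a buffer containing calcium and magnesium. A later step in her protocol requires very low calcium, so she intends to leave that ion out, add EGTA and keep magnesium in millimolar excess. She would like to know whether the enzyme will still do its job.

Most of you would look up NTPDase1, read that it accepts either calcium or magnesium, and predict that it will keep working, perhaps at a different rate. Here, that is the right approach.

When would it let you down? It can fail when you have a mixture of enzymes and let the most prominent one speak for them all. Bladder lamina propria releases such a mixture. Although NTPDase1 is conspicuous in it, EGTA with magnesium makes ATP disappear faster while ADP breakdown stops, and ADP piles up. Laboratories do not all see the same thing, so if you work with released enzymes, check by supplying ATP and ADP separately in each buffer.

Now look at what is in her tube. She has one purified protein, with no unidentified partners bringing their own ion requirements. The published properties describe the very catalyst she is using. EGTA binds calcium far more tightly than magnesium, so a usable cofactor remains.

She should change the buffer, run her routine ATP time course to set the incubation time, and carry on.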